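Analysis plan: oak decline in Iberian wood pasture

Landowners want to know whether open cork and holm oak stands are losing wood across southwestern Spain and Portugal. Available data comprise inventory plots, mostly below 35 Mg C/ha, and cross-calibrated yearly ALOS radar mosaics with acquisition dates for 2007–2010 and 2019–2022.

We will weight years by their local reliability. Mosaic paths carry offsets resembling decline, which averaging merely dilutes and moisture correction may miss, probably partly owing to provider adjustments.

We will calculate annual percentage backscatter change for all 16 early–late pairings, separating path combinations by acquisition interval. In overlapping windows spanning four paths, combinations are flagged if either change quartile, or the wooded fraction exceeding the all-pair median, falls outside its local 10th–90th percentiles. Pairings flagged in most windows are dropped there. Each year's remaining pair count becomes its compositing weight before biomass conversion and differencing.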